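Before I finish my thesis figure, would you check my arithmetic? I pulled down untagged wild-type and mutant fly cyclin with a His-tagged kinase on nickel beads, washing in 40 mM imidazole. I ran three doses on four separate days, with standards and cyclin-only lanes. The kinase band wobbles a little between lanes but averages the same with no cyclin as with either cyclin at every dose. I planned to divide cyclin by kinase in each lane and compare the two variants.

Go ahead and divide by recovered kinase. That calculation becomes misleading when a binding partner helps the tagged protein stay on the beads through imidazole washes. The stronger binder is then divided by a larger number, and the mutant looks healthier than it is. Your kinase recovery is the same alone as with either cyclin, across doses and days, so that is not happening here. The wobble is consistent with ordinary bead loss or loading variation, which your ratio may help correct.

First convert both bands to pmol against their respective standards on the same gel. Subtract the matching cyclin-only background from each cyclin amount, and divide the remainder by the kinase in that lane. Then divide the mutant's ratio by the wild-type ratio for the same dose and day.

Show the four daily values at each dose, and include the kinase recoveries so that your examiners can see the denominator was steady. Label the axis as relative binding, because a washed pull-down does not give a dissociation constant.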